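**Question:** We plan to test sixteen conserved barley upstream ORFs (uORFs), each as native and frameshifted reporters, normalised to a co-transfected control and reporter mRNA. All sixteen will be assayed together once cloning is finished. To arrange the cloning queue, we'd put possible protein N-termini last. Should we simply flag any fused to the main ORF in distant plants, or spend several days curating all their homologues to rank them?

**Best answer:** Differences in transcript abundance could masquerade as translational control, but your mRNA normalisation handles that.

What catches my eye is the yes-or-no label based on how a positive usually looks, since such labels consistently misjudge unconventional positives. Drug modellers who keep only receptor models with the familiar ligand pose can lose their best one, possibly because an odd pose leaves a more useful pocket. Similarly, real regulatory uORFs can be fused in about a quarter of homologues across distant plants. Anyone discarding candidates should therefore use the calibrated fused fraction of 0.3 and test those just beneath it.

For the label to cost you a regulator, though, it has to keep something from being examined. All sixteen of yours reach the same assay, wherever they stand in the queue. Use the simple flag and start cloning.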